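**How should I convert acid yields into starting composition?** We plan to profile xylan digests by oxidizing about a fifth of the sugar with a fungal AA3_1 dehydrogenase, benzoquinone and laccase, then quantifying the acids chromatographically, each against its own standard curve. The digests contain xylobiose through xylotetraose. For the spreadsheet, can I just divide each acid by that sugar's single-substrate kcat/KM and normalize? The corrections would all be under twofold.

**Accepted answer:** Unequal detector response would be the standard objection, but individual curves deal with it. Notice, though, that a partial reaction is acting as your sampler, with its bias estimated from one compound at a time. Any additional preference that emerges among competitors will then be read as abundance.

Your sampler may have just such a preference. In mixtures, an AA3_1 enzyme can oxidize xylotriose and xylotetraose roughly three to six times faster than xylobiose, although its constants suggest less than double. Those figures are approximate, unexplained and specific to one enzyme, so don't adopt them as corrections. They do mean that you could overstate the long chains and judge a digest less advanced than it is.

Single-substrate efficiencies can't be trusted to give each sugar's share of a mixed reaction. Before building the spreadsheet, run known blends in triplicate under your exact assay conditions, including an equimolar one and one resembling your digests. Measure every remaining sugar as well as every acid, before, at and beyond your intended stopping point. For each length, calculate the fraction converted, f, as acid/(acid + sugar), then compare lengths using ln(1 − fA)/ln(1 − fB). Base corrections on these measured selectivities only if they hold across times and blends. If they vary, report sugar plus acid for each length in every sample.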